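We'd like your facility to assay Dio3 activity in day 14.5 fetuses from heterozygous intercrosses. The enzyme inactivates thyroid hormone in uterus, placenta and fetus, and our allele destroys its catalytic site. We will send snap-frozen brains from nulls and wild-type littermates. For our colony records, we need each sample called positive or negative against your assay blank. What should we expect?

Contamination with maternal enzyme would be a worry in placenta, but you are sending fetal brain.

Your controls do share a pregnancy with the mutants, and a disturbance reaching both can shrink the difference between them. Wild types from Dio3 intercrosses can themselves be delayed, possibly through altered hormone exposure, which hides growth effects when they serve as the standard of normality.

Your calls, however, are made against a blank. The littermates need only show that the assay detects the enzyme, which is plentiful in fetal brain. Their levels may be shifted, but no uterine influence can restore a destroyed catalytic site.

Expect clear activity in wild types and background readings in nulls. Send the littermate samples as planned, on dry ice, and we'll assay them together.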